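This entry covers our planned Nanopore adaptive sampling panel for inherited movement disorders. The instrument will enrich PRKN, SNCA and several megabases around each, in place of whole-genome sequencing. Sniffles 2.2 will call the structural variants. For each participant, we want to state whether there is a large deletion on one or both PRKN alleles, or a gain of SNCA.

Copying out default calls risks labelling someone with two deletions a carrier, or someone with a gain normal. Sniffles' coverage filter can drop the larger PRKN deletion while passing the other.

1. Run a known large variant through the panel, because enrichment might alter how calling and rescue perform.
2. Call each alignment with defaults and again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. The second run retrieves the filtered deletion. Some additions could be false, so demand junction reads and depth support.
3. Plot depth against diploid flanks inside the enriched region, since off-target depth is lower. Ratios around 0.5, 1.5 and 2 point to one, three and four copies. Check boundaries in IGV.
4. Send shifts without matching calls for optical genome mapping, which finds the gains and phases the deletions. Large SNCA gains stay uncalled after tuning or NGMLR realignment. I think the fault probably lies with the caller.
5. Release the genotype when both runs are reviewed and every clear shift is explained. Until then, enter "undetermined".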